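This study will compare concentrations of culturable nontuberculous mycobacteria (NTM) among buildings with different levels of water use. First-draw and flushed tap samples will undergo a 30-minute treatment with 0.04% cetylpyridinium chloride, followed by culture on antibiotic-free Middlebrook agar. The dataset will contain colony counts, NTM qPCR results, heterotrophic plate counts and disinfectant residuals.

Buildings will be compared on adjusted CFU/L, calculated per sample as presumptive CFU/L × (NTM isolates ÷ isolates analyzed). We will identify a random 10% or more of colonies by MALDI-TOF, using bead beating and a mycobacterial library. This is necessary because abundant background organisms can survive treatment and inflate counts tenfold or more. Heterotrophic counts in the thousands per milliliter will serve as a provisional warning. High qPCR will not count as confirmation, since stagnation can enrich both groups. Cultures with low adjusted counts and high qPCR will be reported as compromised.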